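Read hastily, a normal *parC* sequence says that a *Mycoplasma bovirhinis* isolate is susceptible to fluoroquinolones. But many isolates carry a second, divergent version of this gene, which reference primers miss, and the telling mutation may lie only there. A clear result from one version of a target cannot exclude another.

**Exercise**

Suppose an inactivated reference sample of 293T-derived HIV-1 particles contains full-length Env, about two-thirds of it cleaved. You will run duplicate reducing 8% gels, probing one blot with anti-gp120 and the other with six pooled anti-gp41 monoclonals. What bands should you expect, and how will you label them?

**Solution**

The gp41 polypeptide occurs both free and within gp160, and a reagent that finds one form need not find both. Like the primers, the pool may return a convincing but partial picture, making two-thirds cleavage look complete.

Expect anti-gp120 bands near 120 and perhaps 140 kDa, while the pool may show only strong free gp41. Unlike the primer failure, this discrepancy is unexplained, and the evidence is thin.

Cocktails can miss uncleaved gp160, so label the upper band "probable precursor". Test it with 2F5 at 2 µg/ml, against the membrane-proximal external region, checking the epitope and including gp160 and Env-free controls. Staining may be faint. In support, complete PNGase F digestion should give products near 60 and 90 kDa, and the lectin GNA should favour the upper band.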